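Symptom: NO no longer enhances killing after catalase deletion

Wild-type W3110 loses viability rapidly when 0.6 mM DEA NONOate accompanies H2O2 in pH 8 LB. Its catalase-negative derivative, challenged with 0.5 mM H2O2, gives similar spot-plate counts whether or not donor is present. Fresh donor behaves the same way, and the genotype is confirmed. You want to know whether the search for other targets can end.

Repeat with 0.06 and 0.15 mM donor, keeping peroxide at 0.5 mM and including each agent alone. These amounts suffice to block respiration and encourage iron-driven damage. At 0.6 mM, that pathway can contribute nothing further, while NO's protective action can mask it.

Divide the combined surviving fraction by the product of the individual ones. A ratio reliably below one reveals remaining sensitization. If none appears, verify that respiration stops, since NO exposure varies between setups, and repeat the donor series at 0.25 and 0.75 mM peroxide before ending the search.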